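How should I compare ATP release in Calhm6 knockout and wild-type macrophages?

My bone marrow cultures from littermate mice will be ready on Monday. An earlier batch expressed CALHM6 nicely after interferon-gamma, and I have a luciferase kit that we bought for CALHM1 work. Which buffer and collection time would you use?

Stimulate resting cells for three hours at 37°C in normal calcium-containing medium with 50 µg/ml poly(I:C) plus 100 ng/ml LPS, keeping 1 mM ARL 67156 present throughout to limit ATP degradation. Leave that medium on until you assay it. Include inhibitor-only wells for both genotypes, and take the wild-type increase minus the knockout increase as your answer.

Skip the quick calcium chelation used for CALHM1. It risks a false negative however good your expression is, probably because CALHM6 remains inside macrophages until activation brings it to the surface.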